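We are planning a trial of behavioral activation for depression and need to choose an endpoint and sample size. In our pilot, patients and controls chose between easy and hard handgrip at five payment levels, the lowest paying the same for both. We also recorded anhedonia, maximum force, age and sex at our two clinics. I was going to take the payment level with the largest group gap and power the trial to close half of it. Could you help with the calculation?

Count the pilot participants who chose hard on every trial, and estimate your gaps with and without them before choosing an endpoint. Such people can be about threefold more prevalent among patients. That can produce an apparent patient advantage at low pay and mask a deficit at high pay, sending your trial after the wrong target.

The arithmetic is mean = p + (1 − p)f, where p is the always-hard share and f is everyone else's rate. Suppose a quarter of patients always choose hard and the rest do so on 60% of top offers. The group then averages 70%, well above its flexible members. A mixed model with normal random effects is no guarantee against this.

Write down the following before reopening the data:

1. Graph hard choices by payment for each participant, labeling always-hard and always-easy people separately.
2. Tabulate each type by group and run Fisher's exact test. The imbalance does not appear in every lab, and rare, evenly spread cases will change little.
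3. Designate a primary sample, then fit a mixed logistic regression to both the full and flexible samples. Use group, payment, their interaction, age, sex, clinic, and participant intercepts and slopes.
4. Obtain both sets of group differences and confidence intervals, at all five payments and for highest minus lowest.
5. Adjusting for diagnosis, see whether labeled participants differ in symptoms or calibrated force. Their behavior might reflect an undemanding squeeze or a simple rule, so do not assume strong motivation.
6. Check whether your candidate endpoint tracks anhedonia in both samples.

Now calculate the sample size under both estimates. Exclusion selects on the outcome and can itself widen a patient deficit, so treat prevalence and the flexible-group gap as distinct findings if the fits conflict. To retain N flexible patients after losing a quarter, recruit N/0.75 before allowing for dropout, and adjust that allowance to your pilot's rate.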